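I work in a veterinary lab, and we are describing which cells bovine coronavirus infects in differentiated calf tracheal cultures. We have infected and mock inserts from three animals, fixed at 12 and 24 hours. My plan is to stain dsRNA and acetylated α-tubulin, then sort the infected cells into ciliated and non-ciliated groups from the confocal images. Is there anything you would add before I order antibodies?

Your only identity marker is a structure that infection may damage. With rhinovirus C in human cultures, ciliated cells can lose apical tubulin by 12 hours yet keep FOXJ1, and so get counted as non-ciliated. Reports are mixed even there, so test this for your virus instead of assuming it.

Order a FOXJ1 antibody and validate it on bovine mocks, setting the cutoff from tufted versus untufted cells. Stain it together with dsRNA, tubulin and nuclei. Acquire complete stacks at 1 µm spacing or finer so that you can link each viral signal to the right nucleus.

Let FOXJ1 positivity define ciliated identity, and grade tubulin independently as apical, dispersed or absent. Obvious tufts without FOXJ1 also count, with a flag. For each animal and time, report ciliated infected cells over scorable infected cells, beside the tuft-only figure.

More tuftless FOXJ1-positive cells among infected cells than among neighbors and mocks would favor damage. If many infected cells are flagged, or FOXJ1 fades by 24 hours, this marker may undercount too.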